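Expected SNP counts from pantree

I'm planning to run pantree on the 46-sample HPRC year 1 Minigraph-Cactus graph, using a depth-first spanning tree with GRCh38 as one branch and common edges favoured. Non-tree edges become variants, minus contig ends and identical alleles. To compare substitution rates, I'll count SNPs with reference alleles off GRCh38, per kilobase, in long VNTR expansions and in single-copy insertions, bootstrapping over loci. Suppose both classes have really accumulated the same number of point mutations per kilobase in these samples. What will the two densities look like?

The densities will probably differ, most likely with VNTRs looking more SNP-rich.

Pantree reports the differences encoded by the graph's alignment. In single-copy insertions, aligned bases are usually orthologous. In VNTRs, different repeat copies can be aligned together, so one old motif difference, spread by duplication, can appear as many SNPs without any new point mutation. Leaving similar alleles on separate branches pushes the other way, hiding SNPs and adding kilobases, but these effects needn't cancel.

An independent build would change many individual calls while facing the same ambiguity, and bootstrapping won't remove the bias. Before inferring substitution rates, simulate both classes with equal mutation input through graph construction and calling.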